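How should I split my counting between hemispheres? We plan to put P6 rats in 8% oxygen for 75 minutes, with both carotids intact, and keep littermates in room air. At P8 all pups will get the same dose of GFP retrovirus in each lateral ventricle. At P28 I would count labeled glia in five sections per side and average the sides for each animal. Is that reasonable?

Both carotids stay intact in your pups, so the two hemispheres receive the same exposure. Equal left and right sampling suits that design.

Uneven sampling becomes a consideration when one carotid is occluded before the hypoxia. Rats injured that way at P6 and injected at P8 have fewer labeled cells on the damaged side, in all likelihood because fewer progenitors are dividing there when the virus arrives. In that experiment you would measure the injured-to-opposite count ratio early and at the end, then try scaling up the injured tissue sampled by the reciprocal of the final ratio. Breathing low oxygen alone singles out neither hemisphere, so you have no side to compensate for.

Your comparison is between hypoxic and room-air animals. Match the anatomical levels, count blind to group, and record labeled totals along with the fate percentages, as you would in any tracing experiment. Treat each pup as one observation and account for litter. Go ahead with five sections per side and average them.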